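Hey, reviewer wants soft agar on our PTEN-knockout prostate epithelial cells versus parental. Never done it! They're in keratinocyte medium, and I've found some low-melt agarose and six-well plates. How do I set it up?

Autoclave 3% low-melt agarose in PBS and cool it to 42°C. Dilute to 0.6% with warm complete keratinocyte medium and set 2 ml per well. Overlay with 10,000 single cells in 1.5 ml of 0.35% agarose at 37°C, in triplicate. Neutralise and spin out the trypsin first, since serum-free medium won't stop it.

Chill for ten minutes at 4°C so the top sets, add 0.5 ml medium, and incubate, feeding twice weekly. Check for clumps on day one, as they mimic colonies.

After three to four weeks, stain with 0.005% crystal violet and count colonies over 50 µm, blinded.

Include PC-3 as a positive control, because PTEN loss alone may give few colonies. If yours are sparse, repeat both lines at 30,000 per well.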